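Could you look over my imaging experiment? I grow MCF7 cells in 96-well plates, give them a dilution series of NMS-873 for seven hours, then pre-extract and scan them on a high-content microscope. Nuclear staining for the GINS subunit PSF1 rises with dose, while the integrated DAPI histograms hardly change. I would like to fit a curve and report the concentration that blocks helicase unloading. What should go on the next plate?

Add wells that show whether the cells move. Your p97 inhibitor may stall every phase together, leaving DAPI histograms unchanged while unfinished forks retain PSF1. Give 10 µM EdU for 20 minutes, wash it out, and then start the dilution series. Fix matched plates at dosing, midway, at seven hours and when controls complete replication. Scale integrated DAPI so that G1 is 0 and G2 is 1, then average the undivided EdU-positive nuclei. Vehicle wells should advance from about 0.5 towards 1. Wherever treated wells trail them, your curve may reflect stalling as well as blocked unloading.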